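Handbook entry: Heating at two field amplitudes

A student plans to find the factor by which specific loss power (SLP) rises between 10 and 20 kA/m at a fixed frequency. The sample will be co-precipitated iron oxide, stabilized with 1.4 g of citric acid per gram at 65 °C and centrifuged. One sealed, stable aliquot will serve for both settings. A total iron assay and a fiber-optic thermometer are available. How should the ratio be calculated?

1. Use the same mass, taken from total iron, at both amplitudes. Both runs use one stable aliquot, so its mass cancels: SLP₂₀/SLP₁₀ = (P₂₀/m)/(P₁₀/m) = P₂₀/P₁₀, where P is heating power.

2. Record both heating curves from the same starting temperature, with the vial in the same position. This leaves amplitude as the only variable.

3. Subtract the water blank's initial slope at each amplitude from the sample's, and multiply by the heat capacity to obtain P. The blank accounts for warming by the coil itself.

4. Leave the mass uncorrected. After a large dose of warm citric acid and centrifugation, often about half the iron is outside magnetic particles, so total iron understates the particles' absolute SLP. That calls for a mass obtained from magnetization when you want their absolute performance or a comparison between fluids. Here, any correction would multiply both values by the same factor.

5. Divide the higher-amplitude SLP by the lower-amplitude SLP, and report that ratio with the frequency and both amplitudes.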